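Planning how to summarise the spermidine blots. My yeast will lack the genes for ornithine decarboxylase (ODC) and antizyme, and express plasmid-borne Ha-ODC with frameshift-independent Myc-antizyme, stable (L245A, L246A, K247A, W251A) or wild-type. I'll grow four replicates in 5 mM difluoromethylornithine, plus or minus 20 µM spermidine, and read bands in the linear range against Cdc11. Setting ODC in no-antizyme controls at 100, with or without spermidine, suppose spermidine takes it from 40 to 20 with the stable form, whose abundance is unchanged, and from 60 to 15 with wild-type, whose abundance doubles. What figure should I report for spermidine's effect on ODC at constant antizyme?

I need a comparison in which spermidine changes while antizyme abundance does not. Wild-type antizyme gives a fourfold fall in ODC, from 60 to 15, but its own level doubles. I can't simply divide that out, because ODC need not vary inversely with antizyme. The stable form gives me the comparison directly.

Could spermidine be changing ODC synthesis or the Cdc11 signal? Each condition has its own no-antizyme control, so shared effects cancel. Faster growth after relief of polyamine depletion would cancel less neatly, since dilution matters more for long-lived ODC. However, faster dilution would bring the antizyme samples closer to their controls, making the observed drop conservative.

I also wonder whether the four substitutions distort antizyme's function. The mutant lowers ODC to 40 without added spermidine, so it clearly works. Its response could differ somewhat from that of wild-type, but a twofold effect plus a contribution from doubled antizyme fits the wild-type result comfortably. Nothing suggests a defect large enough to undermine the comparison.

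I would report that 20 µM spermidine lowered steady-state ODC by 50%, or twofold, at unchanged levels of stabilised antizyme, from 40% to 20% of the matched no-antizyme control. I would give the wild-type's 75% reduction separately, as the combined effect that includes increased antizyme. Both figures describe ODC abundance, so I would not present them as degradation rates.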